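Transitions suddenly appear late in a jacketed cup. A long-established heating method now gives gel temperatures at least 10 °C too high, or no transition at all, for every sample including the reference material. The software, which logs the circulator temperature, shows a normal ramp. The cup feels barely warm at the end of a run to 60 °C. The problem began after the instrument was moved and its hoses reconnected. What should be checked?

Check first that fluid is actually flowing through the jacket. The software reports only the bath, and a barely warm cup means the heat is not reaching it. The likeliest cause is a self-sealing quick connector that is not fully latched, followed by a closed valve or kinked hose, hoses connected to the wrong ports or a bypass, and an airlock.

Set the bath to 40 °C and feel both hoses. If both stay cool, flow is blocked or the pump is not feeding the external circuit. Reseat the couplings, open the valves and check any internal/external circulation selector. If both are warm but the cup is cool, trace them, because they are probably feeding a bypass or another accessory. Gurgling or patchy warmth suggests air. Feed the lower jacket port, return from the upper one, and top up the bath, since refilling the hoses lowers its level.

If the cause is still unclear, cool the bath and run the return into a beaker, with any self-sealing fitting removed. Expect a steady stream. Otherwise, work back toward the pump to find the restriction.

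Once flow is restored, check the cup contents with a thermocouple at 25, 40 and 60 °C, then rerun the reference. Repeat all measurements made since the move, because their true temperatures are unknown, and label the hoses and ports.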